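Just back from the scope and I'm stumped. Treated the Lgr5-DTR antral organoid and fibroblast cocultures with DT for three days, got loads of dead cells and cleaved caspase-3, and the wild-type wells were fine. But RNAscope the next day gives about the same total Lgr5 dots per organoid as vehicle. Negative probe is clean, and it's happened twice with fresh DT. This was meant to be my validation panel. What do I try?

The DT very likely worked, and Lgr5 came back before you fixed. Antral epithelium can regenerate Lgr5 cells from surviving progenitors, and a day without toxin could be enough. Lgr5 is also a Wnt target, so R-spondin from the medium or fibroblasts may raise it in survivors even during dosing. Such compensation can erase the drop in the corpus, though not consistently, so check it in your antral cultures.

Run a short time course at your current dose. Fix at 24, 48 and 72 hours with DT still present, then 24 hours after washout, each with matched vehicle. A dip followed by recovery confirms rebound, and the lowest point can join your validation panel. If you can only manage one, take 24 hours without washout.

Meanwhile, rescore your existing images, because total dots can hide fewer positive cells with more transcript each. Count Lgr5-high cells as a fraction of intact epithelial nuclei at a fixed threshold, excluding fibroblasts and luminal debris. An E-cadherin costain will help next time. Count organoids per well too, since the most sensitive may have disintegrated, leaving you to score the survivors.

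Positive cells may never dip if survivors switch Lgr5 on, so build the panel around cleaved caspase-3 in GFP-positive or Lgr5-positive cells at roughly 12 to 24 hours. Together with your unaffected wild-type wells, that demonstrates targeted killing even if the pool refills.

If that early killing is weak, check that the cells still express the DTR allele, using an EGFP probe if yours is the DTR-EGFP line, and try threefold and tenfold more DT alongside wild-type wells.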